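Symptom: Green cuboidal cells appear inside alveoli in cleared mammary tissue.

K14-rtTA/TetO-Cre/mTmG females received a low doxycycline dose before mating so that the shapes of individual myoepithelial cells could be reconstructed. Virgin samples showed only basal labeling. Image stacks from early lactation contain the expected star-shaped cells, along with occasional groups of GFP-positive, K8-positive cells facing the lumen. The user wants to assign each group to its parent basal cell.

Likely cause: There may be no basal parent. During pregnancy, this driver can switch on the reporter in luminal cells without doxycycline. Even fleeting Cre activity leaves permanent GFP, so clean virgin samples, a long washout and negative K14 staining cannot exclude it.

Remedy: Clear and image glands from never-induced females of the full genotype, matched for parity and lactation day. Record luminal clones per epithelial volume, their sizes and the labeled luminal fraction. Treating each mouse as one replicate, subtract the control mean from the induced mean. Search neighboring planes too, since a clone without labeled basal neighbors favors luminal recombination.

Only an excess is attributable to induction, and it may reflect luminal cells marked during dosing. Follow it up by labeling nearly all luminal cells and testing ducts and alveoli for dilution that expansion of unlabeled luminal cells cannot explain.

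The leak is thinly documented, so your own controls must supply its rate. Meanwhile, annotate the groups as probable driver leak and leave them unassigned.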